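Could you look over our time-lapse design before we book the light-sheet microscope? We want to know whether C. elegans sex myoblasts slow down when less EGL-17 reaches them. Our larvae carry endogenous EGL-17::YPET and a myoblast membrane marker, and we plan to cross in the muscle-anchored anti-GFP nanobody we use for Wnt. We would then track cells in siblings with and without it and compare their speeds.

Change the trap first. That nanobody can miss EGL-17::YPET despite the compatible tag, so unchanged speeds would tell you nothing. Express the ligand's receptor isoform, EGL-15(5A), from a single-copy myo-3 transgene instead. Before tracking, check that YPET collects on muscle near the source only in carriers. Then confirm reduced ligand inside myoblasts, comparing correctly positioned cells at matched stages, since distance from the source affects uptake. Depletion is partial, so book enough sessions to allow for about half the cells reaching their normal destination anyway.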